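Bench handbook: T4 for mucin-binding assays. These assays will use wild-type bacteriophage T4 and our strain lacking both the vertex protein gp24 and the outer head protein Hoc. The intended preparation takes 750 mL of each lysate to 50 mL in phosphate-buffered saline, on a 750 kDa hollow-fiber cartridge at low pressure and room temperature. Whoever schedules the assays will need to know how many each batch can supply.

This procedure costs T4 lacking both proteins more infectivity than other tested variants, so a schedule based on wild-type yield will overrun the stock.

1. Hold back the bulk and take four small portions per strain. A poor pilot then wastes little.
2. Leave one alone and dilute another at least 100-fold in the saline. These reveal losses from standing and from buffer.
3. Run the third through the cartridge with the planned pressure, flow and pump passes, so that it represents the real batch.
4. Centrifuge the fourth, filter at 0.22 µm, and apply it to Sepharose 4B. This size-exclusion route yields infectious but diluted phage, with no demonstrated advantage in yield.
5. Keep time and temperature equal, and plate inputs and outputs in replicate that day. Include the liquid that crossed the membrane and a cartridge rinse, to locate missing phage.
6. Calculate recovery as (final titer × final volume)/(starting titer × starting volume). This matters most, because a titer that triples during fifteenfold concentration represents only 20% recovery.
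7. Compare the strains, choose the route by recovery, and schedule from each strain's own figure.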